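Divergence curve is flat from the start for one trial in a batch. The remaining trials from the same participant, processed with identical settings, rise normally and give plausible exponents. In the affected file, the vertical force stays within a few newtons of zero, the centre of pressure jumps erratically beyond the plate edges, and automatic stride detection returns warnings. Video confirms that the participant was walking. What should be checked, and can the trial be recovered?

The file contains essentially no load signal, so the flat curve is a recording or export fault and the exponent should be discarded. Centre of pressure is calculated by dividing moments by vertical force, so it jumps wildly when that force is near zero. The algorithm is then analysing noise, whose neighbours separate fully almost at once. Recovery depends on whether the real forces were saved anywhere.

Start by opening the original acquisition file and plotting every raw channel from both plates, alongside a good trial. If walking waveforms are present, the likely cause is an export of the wrong plate or channels, or a missing calibration. Check the video for whether the participant was on the exported belt, and compare the file headers, channel order and units. Re-exporting correctly should recover the trial completely.

Next, zoom in on the small force signal. A regular stepping pattern with a mean near 0.7 rather than 700 suggests kilonewtons, and a mean near 1 suggests normalisation to body weight. Uncalibrated volts are also possible. Apply the documented conversion to forces and moments, then recalculate centre of pressure. Zeroing with the participant aboard would leave swings of hundreds of newtons, so it doesn't fit this trace.

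If the raw channels contain only noise, the amplifier was probably off, disconnected or held in reset, and no filtering or rescaling can restore the data. Check that the timestamp matches the video, in case an unloaded recording was saved under this name, and look for a parallel copy in the treadmill or motion capture software.

A recovered trial should have a mean total vertical force close to body weight, centre of pressure within the plates and a stride count matching the video. Otherwise, exclude it as an acquisition failure and use the remaining trials, or repeat it. Marker-based exponents aren't interchangeable with force-based ones. Adding the body weight check to the batch script will catch this automatically next time.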